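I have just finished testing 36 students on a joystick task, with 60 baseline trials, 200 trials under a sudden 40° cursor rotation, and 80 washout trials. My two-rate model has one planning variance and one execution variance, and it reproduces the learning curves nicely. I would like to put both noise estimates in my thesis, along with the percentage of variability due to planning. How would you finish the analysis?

I would first refit with planning noise that can change. The fast process appears to get noisier as its state grows. Leaving that out can inflate execution variance by roughly half and hide most of the fast planning variance, without spoiling your learning curves.

1. Keep slow planning variance at s², but make fast planning variance s² + κ²x_f², where x_f is the fast state.
2. Maximize each student's Kalman likelihood, using the predicted mean squared plus variance for x_f². Let execution noise affect both the reach and the following correction.
3. Fit two rivals with κ = 0, one with execution variance σ² and one with σ² + λ²(previous error)². Compare AIC, but expect small gaps.
4. Subtract each student's noise-free trajectory. Calculate variance and lag-one autocovariance over sliding 21-trial windows, average across students, and treat simulations from each model likewise.

Give the last step most weight, since support for this scaling is still limited. Planning noise carries over, lifting autocovariance early in learning. Error-dependent execution noise triggers opposite corrections, lowering it, and predicts a sharp variance spike at washout.

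If scaling wins, report the parameters and trial-averaged fast planning variance. Drop the single percentage, because the share changes across trials.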